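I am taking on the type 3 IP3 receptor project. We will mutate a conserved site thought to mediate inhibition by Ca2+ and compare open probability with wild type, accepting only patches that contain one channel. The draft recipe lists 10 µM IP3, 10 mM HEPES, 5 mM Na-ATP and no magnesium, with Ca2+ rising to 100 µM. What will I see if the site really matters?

Unequal expression need not trouble me, because I will be measuring channels one at a time. What catches my eye is a helper ligand supplied generously to get the most activity. Such ligands can also reset a protein's response to other signals, and at saturation they may leave a damaged control looking intact.

For me that helper is ATP, largely free because there is no Mg2+ to bind it. In the type 1 receptor, inhibitory-site mutants close normally at 5 mM ATP, yet stay more active than wild type above 10 µM Ca2+ when ATP is 100 µM. Switching between 1 and 10 µM IP3 doesn't alter that pattern. High ATP might expose a second inhibitory site, but that is untested. So I may see two matching curves and wrongly dismiss the site. For type 3 this is only a suspicion, and since subtypes differ in ATP affinity, I cannot even assume that 5 mM saturates it.

The useful level for type 1, 100 µM, sits near that receptor's EC50. I'll therefore measure the ATP EC50 of wild-type type 3 and compare genotypes near that value, keeping 5 mM as a second condition. Each ATP level gets its own chelator-buffered solutions, with free Ca2+ measured. I'll sample through 30, 100 and 300 µM Ca2+, going higher if wild type has not yet declined. If ATP is masking a defect, the falling limbs should separate near the EC50 and converge at saturation.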